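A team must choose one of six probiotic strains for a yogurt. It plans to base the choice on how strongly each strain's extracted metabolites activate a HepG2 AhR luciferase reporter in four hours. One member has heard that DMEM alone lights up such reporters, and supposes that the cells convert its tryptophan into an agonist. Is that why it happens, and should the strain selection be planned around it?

**1. Is tryptophan conversion the explanation?**

It might be, but that has not been shown. An agonist could also form in the bottle. The effect itself is established in at least one HepG2 reporter line, where four hours in serum-free DMEM produces roughly 200–300 times the PBS signal, even if the medium has been in darkness since delivery. AhR activation accounts for some or all of it. With the source unsettled, the team cannot count on tryptophan-free medium as a cure.

**2. Should the team plan around the effect, and how?**

Yes. Ordinary 10% FBS removes as little as a third of the background or almost the whole of it, with no way to predict which. A strain could win simply by being tested on a day with low controls.

The team should grow the cells normally, remove the medium, and apply the extracts in calcium- and magnesium-free PBS, with a parallel set in undiluted adult human serum. Both give lower baselines than DMEM with FBS and preserve induction. Each set needs triplicates of vehicle, a known agonist, extracted uninoculated broth and every strain's extract. At four hours, the team divides each mean by its own fluid's vehicle mean and checks that the strains exceed the broth control.

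To retain its usual medium, the team would first compare it, freshly added, against PBS or serum, with triplicate vehicle and agonist wells for four hours on two different days. A similarly low baseline and good induction both times would justify keeping it. Failing that, the fluid with the larger repeatable fold induction is the one to use.

**3. What evidence is enough to pick the strain?**

A lead in one fluid is insufficient, because reporter rankings can reverse and PBS can understate an agonist. Extracts that look weak there must be judged in serum too. The team should measure CYP1A1 mRNA for the contenders and advance the strain whose advantage holds in both fluids and on that transcript.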